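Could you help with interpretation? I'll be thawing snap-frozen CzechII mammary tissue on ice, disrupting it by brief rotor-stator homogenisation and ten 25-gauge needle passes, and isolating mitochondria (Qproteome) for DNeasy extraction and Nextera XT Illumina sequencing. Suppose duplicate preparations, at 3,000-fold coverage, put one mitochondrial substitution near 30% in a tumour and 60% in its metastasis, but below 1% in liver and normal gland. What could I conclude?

My first thought is that mitochondrial isolation kits were designed for fresh material with intact membranes, which thawed, fatty mammary tissue only partly provides. Could this handling also break the genome? Some breakage is likely, but Nextera XT fragments DNA anyway and needs no intact circles. Pieces would have to shrink to a few hundred bases to matter, whereas brief homogenisation and needle passes should leave kilobases. Nor would shearing favour one allele.

Leaky mitochondria could also mean poorer enrichment, so I wonder about nuclear copies of mitochondrial sequence, especially as CzechII differs from the reference strain. But these would have to supply 30 to 60% of reads against hundreds of mitochondrial genomes per cell, while staying below 1% in normal gland. That seems very unlikely.

What does matter is cell composition. Stroma and leukocytes contribute normal mitochondrial DNA, and a twofold difference in their diluting effect is plausible.

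I would conclude that this is a real, almost certainly somatic substitution, expanded in the tumour and shared with its metastasis, supporting common ancestry. Its fraction is higher in the metastatic sample, well beyond read-sampling error of roughly one percentage point. I could not infer selection or a role in metastasis, because tumour purity, a founding bottleneck or drift could each produce that rise.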